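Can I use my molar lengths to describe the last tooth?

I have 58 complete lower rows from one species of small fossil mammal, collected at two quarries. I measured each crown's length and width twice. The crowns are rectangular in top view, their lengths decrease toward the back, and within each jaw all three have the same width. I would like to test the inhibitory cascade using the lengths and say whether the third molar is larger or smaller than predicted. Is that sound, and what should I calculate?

Yes, go ahead with the lengths. Length and crown area can give opposite verdicts when width changes along the row, since an area ratio is a length ratio multiplied by a width ratio. Your three rectangular crowns share one width within each jaw, however. The width ratios are 1, so area gives the same proportions and the same direction of departure.

1. Average your repeat lengths for each tooth, and use the differences between repeats to estimate measurement error. Call the averages M1, M2 and M3.

2. Compare the quarries before combining them, and the sexes too if you can identify them. If M2/M1 or M3/M1 has a coefficient of variation over roughly 15%, consider whether the sample is mixed. That threshold is only a rough warning.

3. Work out D = (M3 − 2M2 + M1)/M1 for every jaw. You can see here that multiplying all three lengths by a shared width would leave D unchanged.

4. Resample whole jaws to get a 95% bootstrap interval for mean D.

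5. Regress M3/M1 on M2/M1 by reduced major axis, and compare the fit with a slope of 2 and an intercept of −1.

6. Check whether the teeth also vary as the model requires, since lying near the line does not guarantee it. Allowing for measurement error, test Var(M3) = 4Var(M2) + Var(M1) − 4Cov(M1,M2), Cov(M1,M3) = 2Cov(M1,M2) − Var(M1), and Cov(M2,M3) = 2Var(M2) − Cov(M1,M2). This takes at least 40–50 complete rows, so you have enough if the quarries can be pooled.

If the interval for D is wholly positive, report that the third molar is larger than predicted. If it is wholly negative, report that it is smaller. If it includes zero, you have no clear evidence of a mean departure.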